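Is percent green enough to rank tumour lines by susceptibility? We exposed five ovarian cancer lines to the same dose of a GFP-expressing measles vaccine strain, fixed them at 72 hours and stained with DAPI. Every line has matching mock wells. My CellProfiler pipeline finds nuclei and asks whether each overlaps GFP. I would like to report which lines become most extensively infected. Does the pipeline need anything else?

Images like yours are snapshots of a process in which infected cells turn green, fuse with their neighbours and die. Dying syncytia can lose GFP while their nuclei remain attached. Your pipeline would label those nuclei uninfected, so the line that succumbs fastest could appear relatively resistant.

Add a branch that uses only DAPI. Keep large clumps during segmentation, group close nuclei with SplitOrMergeObjects, and filter the groups by size. Tune it for each line against hand-marked syncytia, including dark ones. Mock wells of similar density should give almost no hits, which matters because some tumour lines naturally grow in clumps.

Report nuclear count, GFP area, and syncytium count and area, normalised to the area imaged. For ranking, divide the nuclei lying in either GFP or a syncytium by all nuclei, counting none twice.

GFP loss on this pattern is described for a mouse coronavirus, and its extent in your lines needs checking. Overlay the two masks. If dark syncytia are rare, the extra branch will change little. Neither mask captures detached cells, so compare cell numbers with mock wells too.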